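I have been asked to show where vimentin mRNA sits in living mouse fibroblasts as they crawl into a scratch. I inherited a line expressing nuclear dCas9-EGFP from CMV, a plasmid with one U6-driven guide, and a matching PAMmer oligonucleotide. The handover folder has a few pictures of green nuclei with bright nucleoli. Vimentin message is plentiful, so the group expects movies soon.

Before booking the microscope, I should ask how much of this protein actually carries a guide. Only loaded dCas9 can ride out with the message. The rest gathers in nucleoli or leaks out as haze, so plentiful RNA won't rescue one U6 promoter competing with CMV.

My first job is therefore cloning. I'll put six copies of the same guide on one plasmid, each with its own U6 promoter, spacer, scaffold and terminator, and add an mCherry marker. I'll use unique Gibson linkers and recombination-deficient bacteria, then verify the repeats. If I can make a Tet-On line, I'll also turn dCas9 down until guide-free cells show only nuclei.

A day after delivering plasmid and PAMmer, I'll divide cytoplasmic by nuclear mean intensity, both background-subtracted, in about 100 red cells. That ratio must beat a six-copy non-targeting control, and the pattern must match smFISH.

Support for this design comes mostly from U2OS cells, so I'll try one and three copies alongside six in our fibroblasts. If nucleoli stay bright, I'll question guide supply first.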